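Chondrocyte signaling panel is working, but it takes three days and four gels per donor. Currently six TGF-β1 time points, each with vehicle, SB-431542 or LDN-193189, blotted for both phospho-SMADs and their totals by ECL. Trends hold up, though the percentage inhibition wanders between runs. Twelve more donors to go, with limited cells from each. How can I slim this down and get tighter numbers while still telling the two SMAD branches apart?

I'd cut to one time point and switch to two-color fluorescent westerns. Four conditions in duplicate wells would take you from 18 samples to eight, and each donor would fit on one gel.

1. Choose the time from your existing curves, probably 45 to 60 minutes, when both signals are strong. Keep a late point only if duration is part of your claim.
2. Run unstimulated, TGF-β1 plus vehicle, TGF-β1 plus SB-431542 and TGF-β1 plus LDN-193189 at your current doses. Expect SB-431542 to suppress both branches and LDN-193189 to mainly suppress SMAD1/5, often only partly when TGF-β is the stimulus. If you need that branch fully off, pilot 1 µM LDN-193189 plus 0.125 to 0.25 µM SB-431542, checking that phospho-SMAD2 is spared, since these doses come from mammary lines. Keep passage, density, serum starvation and pretreatment fixed, and use single-use aliquots.
3. Lyse directly in a small volume of SDS buffer with phosphatase inhibitors. A 24-well format with 40 to 50 µL per well is worth piloting.
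4. Detect both phospho-SMADs on one membrane only if you have validated antibodies from different hosts, since the bands nearly overlap. If both are rabbit, load the samples twice on a 20-well gel and cut the membrane vertically after transfer.
5. Normalize to a total protein stain. Drop the routine totals if your existing blots show that they don't change with treatment, and save lysate in case they're requested.
6. Run a dilution series once to find the linear range, then put a pooled stimulated lysate on every blot as a reference.

The wandering percentages probably come from ECL saturation and dividing by a small induction. Calculate inhibition within each blot after subtracting the unstimulated signal, report the normalized values too, and treat each donor as one replicate. Rerunning one lysate set will show whether the scatter comes from blotting or culture.

Without a fluorescence imager, the same reduced design works with camera-based ECL and unsaturated exposures. Plate-based immunoassays use fewer cells, but need checking for phospho-SMAD3 cross-reactivity in the SMAD1/5 assay. Before committing new donors, test the shorter protocol on lysates you've already measured.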